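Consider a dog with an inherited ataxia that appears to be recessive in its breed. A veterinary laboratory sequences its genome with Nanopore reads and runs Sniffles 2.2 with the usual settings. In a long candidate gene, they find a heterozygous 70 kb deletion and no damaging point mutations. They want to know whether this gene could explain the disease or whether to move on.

Calling this dog a mere carrier could discard the causal gene. Sniffles screens events above 50 kb by coverage, and a larger deletion on the other chromosome can fail that screen. So leave the genotype open and graph depth across the surrounding megabases. Divide each bin by the diploid baseline and double it to count copies. Add `--long-del-coverage 1.5` to recover rejected deletions, then confirm their depth, junctions and phase. Read large gains off your graph, because they can escape both tuning and realignment. The evidence comes from a few human lines, so test known canine variants too.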